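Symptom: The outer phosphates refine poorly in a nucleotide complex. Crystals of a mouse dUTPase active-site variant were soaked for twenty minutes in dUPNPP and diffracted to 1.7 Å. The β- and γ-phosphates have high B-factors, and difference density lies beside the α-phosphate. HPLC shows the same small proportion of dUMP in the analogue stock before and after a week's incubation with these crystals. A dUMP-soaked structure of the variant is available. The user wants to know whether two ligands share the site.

A soaked product structure can be a misleading reference when the product was made inside the crystal. In-line attack inverts the phosphorus, and the resulting pose may persist, whereas added product may bind in a relaxed one. That circumstance calls for co-crystals aged to completion.

Here, a week with the crystals produces no further dUMP, so a twenty-minute soak cannot have generated a meaningful amount. Any bound dUMP arrived ready-made from the stock, just as it arrived from solution in the existing structure. Use that structure as the reference.

1. Remove the ligand and nearby waters, refine, and calculate an omit map to reduce bias from the original model.
2. Superpose the dUMP-soaked structure using the active-site protein atoms. See whether its phosphate covers the difference density.
3. Enter the analogue and dUMP as alternative occupants, with ordinary tetrahedral restraints on every phosphate.
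4. Estimate the analogue occupancy q from the β- and γ-phosphates, which dUMP lacks. Hold their B-factors near those of the surrounding atoms at first, because occupancy and B-factor compensate for each other.
5. Assign dUMP an occupancy of 1 − q if the shared nucleoside density indicates a full site. Otherwise, let the sum fall below one. Do not fix the ratio from HPLC, since the ligands can differ in affinity.
6. Restore the waters and any metal that the density supports, and refine from two or three starting values of q to check convergence.
7. Inspect the new difference map and the outer-phosphate B-factors. Accept the model if the residual density has cleared and the B-factors resemble those of neighbouring atoms. If a peak remains, examine solvent and alternative side-chain positions.

Report the site as a mixture of analogue and dUMP carried in from the stock. If a fully occupied analogue complex is needed, repurify the stock and repeat the soak.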